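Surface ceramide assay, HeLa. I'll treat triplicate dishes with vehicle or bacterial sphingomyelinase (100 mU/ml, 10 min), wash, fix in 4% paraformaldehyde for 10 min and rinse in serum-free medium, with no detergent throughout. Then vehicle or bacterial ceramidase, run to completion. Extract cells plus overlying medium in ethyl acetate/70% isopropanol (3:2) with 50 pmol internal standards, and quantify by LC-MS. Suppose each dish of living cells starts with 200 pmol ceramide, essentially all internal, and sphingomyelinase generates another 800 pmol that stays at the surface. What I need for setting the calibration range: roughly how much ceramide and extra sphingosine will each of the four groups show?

Ceramidase releases one sphingosine per ceramide, so your numbers depend mainly on which pool it reaches. Fixation could in principle expose internal ceramide, but ten minutes of paraformaldehyde without detergent generally leaves membranes a good barrier to a protein of roughly 70 kDa. Even if a tenth of the internal pool became accessible, that would add only 20 pmol sphingosine beside your 800 pmol signal, and the ceramidase-only group would reveal it.

The product could also be lost. Living cells would phosphorylate or reacylate sphingosine, but fixation and washing largely remove that activity and its cofactor supply. Formaldehyde can react with sphingosine's amine, although the sphingosine only appears after you rinse. The fixative is about 1.3 M, so roughly thousandfold dilution through rinsing leaves about 1 mM, against several millimolar amino acids in the medium and under 1 µM sphingosine in a millilitre. With thorough rinsing, major loss is unlikely, and extracting cells plus medium recovers any product that leaves the membrane.

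Per dish, expect about 200 pmol ceramide and no extra sphingosine with vehicle alone, and about 200 pmol ceramide with near-zero extra sphingosine after ceramidase alone. Sphingomyelinase alone should give about 1,000 pmol ceramide and little extra sphingosine. Both enzymes together should give about 200 pmol ceramide and 800 pmol extra sphingosine. Calibrate to roughly 1,500 pmol per dish for ceramide and 1,200 pmol for sphingosine, extending both curves down to about 1 pmol to cover minor ceramide species and basal sphingosine.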